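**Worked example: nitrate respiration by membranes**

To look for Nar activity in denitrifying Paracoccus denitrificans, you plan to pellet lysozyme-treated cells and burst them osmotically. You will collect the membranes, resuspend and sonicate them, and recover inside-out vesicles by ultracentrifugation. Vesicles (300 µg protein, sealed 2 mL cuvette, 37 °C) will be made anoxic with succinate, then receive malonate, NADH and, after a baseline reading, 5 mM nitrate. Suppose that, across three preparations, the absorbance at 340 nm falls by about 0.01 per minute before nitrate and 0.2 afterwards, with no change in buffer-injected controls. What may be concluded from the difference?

I'll follow a Nar molecule through the preparation. It starts in the cytoplasmic membrane with its catalytic site facing the cytoplasm. Lysozyme opens the envelope, osmotic shock releases the soluble contents, and sonication leaves it facing outwards on a vesicle. It meets air during the spins, but Nar tolerates that reasonably well, and the cell's oxygen control of expression and nitrate transport no longer matters. In the cuvette, succinate respiration removes oxygen and malonate then suppresses that electron supply. NADH reduces the quinone pool through complex I, and Nar waits until nitrate arrives directly at its active site.

I wonder whether the periplasmic reductase, Nap, could have travelled with it. Nap also draws on quinol, so the baseline would not correct for it. However, its catalytic subunits are soluble and should largely leave with the supernatants, and Nar dominates in denitrifying cells. Any trapped Nap would be inside the vesicles, with poor access to nitrate. To change my reading, that remnant would have to carry much of the flux, which is unlikely.

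Could other NADH oxidation, or oxygen entering with the injection, explain the slope? Nitrate-independent oxidation is already measured at only 5% of the final rate, and buffer injection causes no acceleration. Onward reduction of nitrite should also be small, because the soluble nitrite reductase is largely lost with the periplasm.

I would conclude that the vesicles carry out nitrate-dependent NADH oxidation, reasonably attributed to Nar working with the native respiratory chain. Assuming a 1 cm path and an extinction coefficient of 6.22 per mM per cm, the net 0.19 per minute corresponds to about 61 nmol NADH per minute in 2 mL. That is roughly 0.20 µmol per minute per mg protein, with one nitrate reduced per NADH. It describes the whole NADH-to-nitrate pathway, so Nar's maximum capacity could be higher.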